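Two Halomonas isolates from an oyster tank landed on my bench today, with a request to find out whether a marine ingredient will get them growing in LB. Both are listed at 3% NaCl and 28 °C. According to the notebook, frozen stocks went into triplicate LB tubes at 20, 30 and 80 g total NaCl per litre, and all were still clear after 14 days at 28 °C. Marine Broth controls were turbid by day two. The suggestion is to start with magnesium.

Is a supplement test the right next move? It would be premature if LB had been tried only at the NaCl level recommended for marine medium, because Halomonas often needs more salt in LB and 8% alone commonly restores growth. Here the notebook already covers 8%, 2% and the listed 3%, with enough time and live inocula. That concern is dealt with, so I will go ahead with the supplements as requested.

1. I will maintain both isolates in Marine Broth while I work.
2. My test base will be 10 g tryptone, 5 g yeast extract and 30 g total NaCl per litre. I will add magnesium, calcium and potassium salts separately at their Marine Broth concentrations, and include one condition with the full marine salt mixture.
3. Plain LB will be the negative control and Marine Broth the positive. I will bring the LB conditions to the same pH, so that an addition does not also change acidity.
4. I will inoculate triplicates from frozen stock, incubate at 28 °C and allow 14 days. Each recipe needs a sterile blank, since mineral precipitate can look like growth.
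5. Anything that grows will be subcultured in the same recipe to exclude carryover. If magnesium chloride works, I will also try magnesium sulfate to see whether the effect follows the magnesium.
6. For successful recipes, I will run replicate curves from OD600 0.05 to stationary phase. I will report maximum OD600 and the slope of ln(OD600) against time over at least two hours of exponential growth.
7. The record will state the base medium, NaCl concentration and supplement together.

Magnesium is a reasonable first candidate, though I have no direct evidence for it yet. I will name a requirement only if adding that component restores growth. If nothing does, both isolates stay in Marine Broth with the cause recorded as unresolved.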